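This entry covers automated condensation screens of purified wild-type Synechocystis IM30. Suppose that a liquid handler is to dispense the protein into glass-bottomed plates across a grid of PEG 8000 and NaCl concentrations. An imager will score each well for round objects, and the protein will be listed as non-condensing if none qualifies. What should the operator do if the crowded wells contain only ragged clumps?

Add wells in which the protein is disassembled before accepting that verdict. IM30 assembles into barrels, and in this state it aggregates in 10% PEG and 100 mM NaCl. Once taken apart by urea or mutation, it forms spherical droplets in the same mixture. A grid of PEG and salt alone leaves out that variable.

1. Premix the protein to 128 µM in 4 M urea.

2. For each 100 µL well, combine 25 µL of 8 M urea, 25 µL of 40% (w/v) PEG 8000, 5 µL of 2 M NaCl, 2 µL of 1 M HEPES at pH 7.6 and 18 µL of water. Adjust for any buffer or salt in the protein stock.

3. Mix in 25 µL of the premix. This gives 32 µM protein, 10% PEG, 100 mM NaCl, 20 mM HEPES and 3 M urea, of which the premix supplies 1 M. It is the final urea concentration that counts, because 3 M largely dismantles the barrels while sparing the helical hairpin core.

4. Include control wells of protein in buffer alone, in urea alone, and in PEG and salt without urea.

5. Read turbidity at 350 nm five minutes after mixing. Clumps and droplets both raise it, so do not score wells on this value.

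6. At fifteen minutes, classify each well by differential interference contrast microscopy, staggering the dispensing if necessary. Score shape only, since roundness does not establish that the droplets in urea are liquid.

7. Cross-check with the assembly-defective mutant IM30*, leaving out urea, which reduces its condensation. Use this mutant for the full grid. It needs crowder and at least 10–25 mM NaCl, and it condenses from roughly 4 µM in 10% PEG and 100 mM NaCl. Higher salt suppresses droplets at such low protein concentrations.

When the urea wells and the mutant show droplets, list IM30 as forming condensates after disassembly.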